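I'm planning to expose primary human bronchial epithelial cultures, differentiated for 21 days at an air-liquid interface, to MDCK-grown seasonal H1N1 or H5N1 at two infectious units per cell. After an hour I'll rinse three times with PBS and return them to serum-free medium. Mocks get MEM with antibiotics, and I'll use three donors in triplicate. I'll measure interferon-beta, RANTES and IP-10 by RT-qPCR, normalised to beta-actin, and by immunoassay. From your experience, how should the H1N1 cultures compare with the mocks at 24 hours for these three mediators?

The first thing I notice is that your mocks get plain MEM, while the infected cultures get whatever came along in the MDCK supernatant. That makes me wonder about endotoxin, since it can induce these same mediators in cells such as macrophages. Could it do enough here?

It would take a substantially contaminated stock and cells that respond well to it. Stocks from clean cell culture normally carry little, and differentiated bronchial epithelium responds weakly to endotoxin, with little MD-2 and limited surface TLR4 signalling. Your serum-free medium also supplies none of the serum LPS-binding protein or soluble CD14 that would help. Then the exposure lasts only an hour and is followed by three rinses. Any residual response would lean towards IL-8 and IL-6, whereas replicating influenza keeps supplying RNA to RIG-I, which drives precisely the genes you are measuring. So I don't see endotoxin changing this comparison.

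At two infectious units per cell, a good share of the susceptible cells should be infected, and 24 hours is ample time for a response. I'd expect all three transcripts to be higher in the H1N1 cultures than in the mocks, which should stay near baseline. IP-10 will probably show the largest rise, roughly tens of times or more, because secreted interferon induces it in neighbouring cells too. RANTES should rise clearly, and interferon-beta mRNA should also be up, although NS1 restrains it.

In the immunoassays, IP-10 should be clearly increased and RANTES more modestly so. Interferon-beta protein may sit near or below the detection limit despite the transcript increase, since little is made and the cells consume it. Your three donors may differ severalfold in magnitude, so compare each with its own mock, but I'd expect the direction to be the same in all three.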